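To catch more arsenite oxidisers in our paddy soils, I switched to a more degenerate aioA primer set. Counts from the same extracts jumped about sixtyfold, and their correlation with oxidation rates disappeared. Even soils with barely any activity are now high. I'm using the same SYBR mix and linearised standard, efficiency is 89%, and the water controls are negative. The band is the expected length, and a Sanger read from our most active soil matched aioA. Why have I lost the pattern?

Most likely the new primers are counting things that aren't aioA. It belongs to a large family of molybdenum enzymes with conserved motifs, and extra degeneracy can admit relatives or unrelated products of similar length. SYBR counts them all. Your efficiency and blanks don't test specificity in soil, and the Sanger read only shows the dominant product in the soil most likely to contain real aioA. Even there, it can hide many individually rare sequences that together add substantial signal.

The second possibility is that you now detect genuine aioA in organisms contributing little to oxidation, while the old primers happened to favour the active ones. Third, the new primers may amplify your standard late, even with a decent slope. That would inflate every count similarly, so it could explain some of the jump but not the lost correlation. Compare the old and new curves at equal copy number, and use a better matched standard if they have shifted.

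The deciding test is to sequence products from two or three inactive soils with high counts, alongside an active one. Use amplicon sequencing, or about twenty clones each for a rough screen. Search a general database to recognise unrelated genes, and place the translated candidates in a tree with AioA, ArxA, ArrA and other family members, since database annotations can mislead. Multiply each count by the fraction of reads that are aioA, with and without unresolved reads counted as target, and see whether the active soil stands out again. This is only a rough check, because library preparation shifts the proportions. Meanwhile, look at your existing melt curves. Shifted or broad peaks in inactive soils suggest wrong products, though a single peak won't clear them.

If the reads are mostly off target, try an annealing gradient up to about 6 °C above your current setting and less primer, using both kinds of soil, then sequence again. Failing that, redesign around the confirmed aioA from your soils, or return to the old set and add separate assays for the clades it misses. If the reads are real aioA, test those clades separately against rates, or measure transcripts during an arsenite incubation. Until then, keep the old counts as your main result, described as a subset of the oxidisers, and report the new ones as apparent copies that may be inflated.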